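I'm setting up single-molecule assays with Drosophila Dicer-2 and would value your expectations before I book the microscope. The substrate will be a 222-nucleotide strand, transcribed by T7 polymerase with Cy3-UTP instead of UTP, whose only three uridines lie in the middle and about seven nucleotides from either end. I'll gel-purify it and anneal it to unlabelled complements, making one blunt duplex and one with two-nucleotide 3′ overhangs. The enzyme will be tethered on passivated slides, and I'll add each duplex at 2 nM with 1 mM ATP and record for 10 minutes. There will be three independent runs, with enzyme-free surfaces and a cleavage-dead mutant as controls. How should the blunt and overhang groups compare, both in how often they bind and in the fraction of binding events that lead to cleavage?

My first expectation is that blunt ends win on both counts. With ATP present, Dicer-2's helicase domain engages a blunt terminus efficiently and threads the duplex towards the cleavage sites. A two-nucleotide 3′ overhang is engaged less readily, so more encounters should end in release.

Could the Cy3 spoil that? It is bulky, and the outer dyes lie within the stretch the helicase first grips. To erase the difference, though, they would have to disguise the termini or largely block threading. Seven nucleotides in, they leave the terminal base pairs and overhangs intact. Labelled UTP normally carries its dye on a linker at the base's 5-position, preserving pairing and the backbone that Dicer mainly contacts. There are also only three dyes in 222 nucleotides, and both duplexes share the same labelled strand, so any modest slowing should affect both.

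I'd therefore keep the prediction. The blunt duplex should bind more often, and a larger fraction of its binding events should lead to cleavage, with the overhang duplex still being diced, but less frequently.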